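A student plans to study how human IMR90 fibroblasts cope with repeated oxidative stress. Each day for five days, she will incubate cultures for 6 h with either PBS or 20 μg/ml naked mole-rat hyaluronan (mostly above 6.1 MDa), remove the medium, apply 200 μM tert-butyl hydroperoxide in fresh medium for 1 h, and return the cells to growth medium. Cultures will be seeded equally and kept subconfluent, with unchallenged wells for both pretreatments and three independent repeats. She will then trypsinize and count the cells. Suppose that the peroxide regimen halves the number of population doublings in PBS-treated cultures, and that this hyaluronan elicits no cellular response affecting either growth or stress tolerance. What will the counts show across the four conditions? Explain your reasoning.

With cellular responses excluded, hyaluronan could change the counts only through chemistry or handling. The first possibility is that polymer left on the cells or plastic consumes the oxidant. At 20 μg/ml, hyaluronan supplies about 50 μM disaccharide units. If roughly 1–5% remains after medium removal, that leaves 0.5–2.5 μM against 200 μM peroxide. Hyaluronan also reacts poorly with the hydroperoxide itself, and the damaging radicals form largely inside cells, beyond its reach. Appreciable scavenging is therefore unlikely.

A retained coat might instead act as a barrier, but it would have to delay entry for a substantial part of an hour. Such a coat is almost entirely water, and a small molecule like tert-butyl hydroperoxide would cross it in seconds or less.

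Finally, the polymer might alter cell recovery by thickening the medium or hindering trypsin. This concentration adds little viscosity, and several medium changes separate the last dose from harvest. Losses from aspiration and trypsinization should therefore be similar for both pretreatments, as the unchallenged wells can confirm.

The counts should show two matching pairs. Unchallenged PBS and hyaluronan cultures will be equally high, and the two peroxide-treated cultures will be equally reduced, with no rescue. Halving the doublings takes the square root of the fold expansion, so the final count is not necessarily halved. For example, if 20,000 cells double four times, both unchallenged groups will reach about 320,000, while both challenged groups will double twice and reach about 80,000.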